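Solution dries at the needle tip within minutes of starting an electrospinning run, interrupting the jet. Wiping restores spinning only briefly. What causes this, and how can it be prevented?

Usually the solvent is too volatile, so the droplet forms a skin faster than fresh solution replaces it. Replace 10 to 20% of the solvent with a compatible, higher-boiling one, such as DMF in dichloromethane, chloroform, THF or acetone. If the fibers land wet, move the collector a few centimeters back.

Watch the droplet too. If it swells before crusting, reduce the feed or raise the voltage slightly. If it retreats into the needle, do the opposite. Shield the tip from drafts, and for very viscous solutions, dilute slightly or try an 18 to 20 gauge needle.

If clogging persists or the formulation must stay fixed, use a coaxial needle with a gentle outer flow of solvent-saturated nitrogen, or pure solvent at about a tenth of the solution feed rate.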